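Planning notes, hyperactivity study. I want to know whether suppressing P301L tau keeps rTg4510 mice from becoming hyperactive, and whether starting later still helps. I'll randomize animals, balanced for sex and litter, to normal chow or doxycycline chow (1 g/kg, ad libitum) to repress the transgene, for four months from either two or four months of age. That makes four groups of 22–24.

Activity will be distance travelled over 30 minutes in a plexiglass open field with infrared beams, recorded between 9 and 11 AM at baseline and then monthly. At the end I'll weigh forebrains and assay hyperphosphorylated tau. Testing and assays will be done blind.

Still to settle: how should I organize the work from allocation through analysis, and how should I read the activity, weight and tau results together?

My first question is whether doxycycline could look protective without acting through tau. Months at 1 g/kg could affect gut flora, feeding or inflammation. But to explain a rescue, it would have to substantially suppress the pronounced hyperactivity of rTg4510 mice or offset marked forebrain loss. Mice generally tolerate medicated chow well, whereas repressing the transgene removes much of the driver of disease. I expect any direct effect to be comparatively small. I'll track body weight and food intake, and nontransgenic littermates on both diets would be useful confirmation without being essential.

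This line also carries insertion-site disruptions and tTA effects. Both diets share the insertions, so those cannot create the difference, although they and tTA could leave deficits that tau suppression won't rescue.

Age matters more to my interpretation, because the cohorts finish at six and eight months. Each treated group needs its own age-matched control, which the design provides. A smaller late benefit could reflect both established damage and the older endpoint.

I'll therefore go ahead, randomizing within sex and litter, spreading each diet across several cages, and recording baseline before switching chow. I'll balance chambers, testing order and assay batches, and dissect forebrains at fixed landmarks. For activity, I'll fit a baseline-adjusted mixed model with diet, time, start age and their interactions, allowing for sex, litter, cage and mouse, probably on log distance. I'll measure total human tau alongside phosphorylated tau to confirm repression.

I expect early treatment to blunt hyperactivity, lower phosphorylated tau and preserve forebrain weight. Together, those would support prevention through tau suppression. Later treatment will probably help less completely, and I'll call it reversal only if activity falls from an elevated baseline. Improved activity without weight rescue would suggest functional benefit despite atrophy, while persistent hyperactivity despite confirmed repression would point to established damage or persisting aggregates.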